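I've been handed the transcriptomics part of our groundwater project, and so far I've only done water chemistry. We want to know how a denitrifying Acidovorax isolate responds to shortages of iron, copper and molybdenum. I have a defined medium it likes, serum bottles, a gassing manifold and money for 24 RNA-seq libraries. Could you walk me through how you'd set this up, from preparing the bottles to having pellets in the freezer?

I'd run complete, low-iron, low-copper and low-molybdenum medium, with six independent cultures each.

Soak bottles overnight in 10% HCl, rinse with ultrapure water, and wash butyl stoppers separately. Add 50 mL of nitrate medium, omitting the relevant metal. Sparge through plastic tubing for 20 minutes with nitrogen (nitrogen/CO2 if bicarbonate-buffered), crimp and autoclave.

Pilot first, with two adaptation passages. Look for slower growth (iron), nitrous oxide accumulation (copper) and slower nitrate consumption (molybdenum), each reversed by restoring the metal. If growth stops, add a little back.

Omitting iron can stall nitrate-respiring Pseudomonas aeruginosa while barely inducing starvation genes. This may not hold everywhere, so check feoB induction by RT-qPCR. If it's flat, try complete medium with 1 mM calcium and 10 µM calprotectin, an Fe(II)-binding protein that also binds other metals, and recheck.

Then inoculate at OD600 0.01, including every treatment in each batch. Harvest mid-exponentially, with nitrate remaining, into two volumes of RNAprotect. Wait five minutes, spin at 5,000 g for ten, decant and freeze at −80 °C. Keep duplicate pellets, and test extraction on a spare.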